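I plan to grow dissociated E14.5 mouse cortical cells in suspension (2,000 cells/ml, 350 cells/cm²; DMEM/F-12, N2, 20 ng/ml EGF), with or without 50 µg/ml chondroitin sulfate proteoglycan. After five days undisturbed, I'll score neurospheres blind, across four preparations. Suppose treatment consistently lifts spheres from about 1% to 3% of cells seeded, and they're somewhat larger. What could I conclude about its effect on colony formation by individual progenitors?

A freshly dissociated cortical cell has lost its neighbours and much of their survival signalling. It is briefly stirred at plating, then settles through about 1.75 mm of medium, probably within an hour. Over the next day or two, most such cells die or stop dividing, while a few progenitors respond to EGF. Proteoglycan is present throughout this vulnerable period and could plausibly tip more of them towards growth.

Could it instead make cells stick together, so that aggregates pass for colonies? Stickiness matters only after contact. At 350 cells/cm², each cell has a patch roughly half a millimetre across, some fifty cell diameters. With random settling, only about 0.4% would have a neighbour within 20 µm. Even if every such pair became a sphere, that would supply roughly a tenth of the two extra spheres per hundred cells. Cells can drift or crawl, but an undisturbed dish lacks the swirling that gathers them together, and doublets left by dissociation enter both arms equally. Later fusion between spheres might enlarge a few, but would lower their number. Aggregation is therefore unlikely to explain a tripling.

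By day five, the founder is represented by its descendants, and these must form a ball large enough to score. Faster growth could carry previously small colonies over that threshold, especially since treated spheres are larger. That would still be an effect on colony growth, although the count cannot separate it from improved founder survival or recruitment into division.

The reasonable conclusion is that the proteoglycan roughly triples the efficiency with which individual progenitors form scorable colonies under these conditions, with a modest increase in colony size. Most spheres are probably clonal, although certifying any particular one would require tracking or single-cell wells. The result does not by itself establish greater self-renewal or multipotency.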